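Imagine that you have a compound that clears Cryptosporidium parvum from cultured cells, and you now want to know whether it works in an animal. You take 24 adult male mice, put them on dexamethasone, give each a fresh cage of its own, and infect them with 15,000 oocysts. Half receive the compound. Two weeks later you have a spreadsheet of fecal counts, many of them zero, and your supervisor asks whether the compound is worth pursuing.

A quick test on that spreadsheet could make you discard a good drug. You would read a nonsignificant difference as failure, when your controls may have had hardly any shedding to reduce.

Why might that happen? You housed them alone. With four of these mice to a cage, you can expect nine in ten or more to shed. Alone, expect a little over half, and expect output to drop by anything from severalfold to dozens of times. We don't know the reason. The evidence comes from a single laboratory, and it doesn't cover neonates, genetically immunodeficient mice, much larger inocula or drug responses. If your own solitary controls shed reliably, you may carry on. Otherwise, here is how you start again.

First, and most important, keep four mice in every cage throughout. Don't assume that two will do. Mark them all and sample each one repeatedly. Ten minutes or so in a clean beaker is all the isolation you need.

Second, run a pilot in that same housing, and use its shedding and variance to calculate a sample size. Multiply by one plus three times the within-cage correlation. If you needed fourteen independent mice and the correlation were one third, you would need twenty-eight, or seven cages per arm. Try other correlations too.

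Third, assign treatments at random to entire cages. Buy one shipment, or block by shipment, because different lots bring different gut microbes.

Fourth, average each animal's counts across days, add one, and take the logarithm. Mice that never shed stay in. Then compare the cage means of those values.

Finally, look at your controls before you look at your drug. Did they shed as often and as heavily as you planned? Check some microscopy results by quantitative PCR, including the zeros. And when you write it up, tell us how the mice lived, including any deaths or separations.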